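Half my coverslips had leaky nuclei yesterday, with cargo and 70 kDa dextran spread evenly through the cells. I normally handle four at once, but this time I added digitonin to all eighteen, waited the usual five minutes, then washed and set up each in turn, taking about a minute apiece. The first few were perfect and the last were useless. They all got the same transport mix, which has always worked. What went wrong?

The later coverslips spent too long in digitonin. It keeps working until washed out, so the first got five minutes and the last about 22, enough to breach the nuclear envelope. Your usual four never exceed about eight minutes, and the good early coverslips clear the transport mix.

1. Permeabilize in batches of four, or stagger additions so each coverslip gets five minutes.
2. Stop each on time by washing in plenty of cold transport buffer, with the wash wells filled beforehand.
3. Hold washed coverslips briefly in buffer on ice, then set up the reactions. Keep waiting times similar across conditions.

Keep the dextran in and compare the first and last coverslips. Both should now exclude it from their nuclei.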